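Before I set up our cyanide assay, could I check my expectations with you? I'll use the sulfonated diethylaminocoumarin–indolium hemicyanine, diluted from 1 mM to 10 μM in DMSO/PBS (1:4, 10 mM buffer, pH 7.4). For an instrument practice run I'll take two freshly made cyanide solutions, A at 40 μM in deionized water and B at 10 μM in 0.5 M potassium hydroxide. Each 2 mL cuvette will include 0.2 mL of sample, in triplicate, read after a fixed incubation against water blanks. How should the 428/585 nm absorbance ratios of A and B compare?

Let's work out what reaches each cuvette. Tenfold dilution gives 4 μM cyanide for A and 1 μM for B, against about 10 μM dye. Cyanide adds to the indolium carbon, removing the 585 nm band and raising the shorter-wavelength one, so on cyanide alone we would expect A to have the higher ratio.

But B also brings 50 mM hydroxide into at most about 9 mM phosphate. The buffer could absorb a small amount of base, but here it neutralises only a few millimolar, leaving us above pH 12. Hydroxide attacks the same carbon and breaks the same conjugation, and can also cleave the dye. We have thousands of hydroxide ions per dye molecule, while B's cyanide could convert at most a tenth of the dye. Water blanks will not correct for that.

So we should expect B to lose most of its 585 nm absorbance and show a much higher, possibly unstable, ratio than A, despite containing less cyanide. A cyanide-free KOH blank should look much like B. For a meaningful comparison, we should prepare both in the same dilute base, around 1 mM, with matching blanks, and confirm pH 7.4 in capped cuvettes. Avoid acidifying the stocks, which releases HCN.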